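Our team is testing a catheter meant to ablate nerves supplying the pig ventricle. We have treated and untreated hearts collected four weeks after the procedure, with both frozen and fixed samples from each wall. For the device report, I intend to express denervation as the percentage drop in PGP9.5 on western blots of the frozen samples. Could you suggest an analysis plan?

Measure nerve fibers outside myocytes in your fixed samples. Stain PGP9.5, troponin T and tyrosine hydroxylase at matched sites, then calculate each pig's fiber area per myocardial area. Percentage denervation is 100 × (1 − treated mean/untreated mean).

A blot could make successful ablation look like failure, because muscle also produces PGP9.5 (UCHL1). Myocytes contribute around three quarters in healthy mouse myocardium and drive the increase after infarcts, so homogenates cannot quantify nerves even without injury. That fraction is tentative, and establishing it in pigs would require independently verified denervated tissue.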